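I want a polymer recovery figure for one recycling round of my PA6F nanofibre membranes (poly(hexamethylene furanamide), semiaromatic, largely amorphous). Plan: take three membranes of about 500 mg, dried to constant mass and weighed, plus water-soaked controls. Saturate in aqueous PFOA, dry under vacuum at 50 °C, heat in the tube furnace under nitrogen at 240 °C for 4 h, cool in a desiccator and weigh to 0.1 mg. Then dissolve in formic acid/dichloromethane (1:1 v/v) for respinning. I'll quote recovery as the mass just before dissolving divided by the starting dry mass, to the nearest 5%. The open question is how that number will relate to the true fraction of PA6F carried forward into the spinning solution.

Weighing counts everything left in the sample, so the ratio tracks PA6F provided that water and PFOA have gone and the polymer survives heating. At 240 °C, largely amorphous PA6F is well above its glass transition but well below the temperatures at which such polyamides decompose rapidly under nitrogen, roughly 350 °C and above. The fibres will soften and fuse, which changes their shape without changing their mass. Absorbed water leaves, and cooling in a desiccator keeps the final weighing on the same dry basis as the first.

Could leftover PFOA inflate the figure? One 5% reporting step is 25 mg on a 500 mg membrane, and even half a step needs about 12 mg of residue. PFOA boils at roughly 190 °C, so four hours at 240 °C in a nitrogen stream should remove the great majority of it. Plausible traces are too light to matter at this resolution, and the water-soaked controls would reveal a substantial residue as a gap between the two sets.

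Any polymer lost during soaking or left on the furnace boat is already excluded by the final weighing, and the weighed material should dissolve in formic acid/dichloromethane and pass into the spinning solution. The mass ratio will therefore match the true fraction of PA6F carried forward to the nearest 5%. Quote the mean of the three membranes as planned, probably around 95–100% with careful handling.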